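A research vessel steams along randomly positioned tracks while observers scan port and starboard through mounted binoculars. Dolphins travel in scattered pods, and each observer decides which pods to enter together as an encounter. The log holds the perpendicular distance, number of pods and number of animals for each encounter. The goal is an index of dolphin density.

Suppose each equal-width distance band holds N visible dolphins, all seen. Observers split nearby gatherings and merge distant ones, so mean encounter size s(x) rises with distance x. Encounters then number n(x) = N/s(x), which falls. A detection model, even one including size, interprets this as p < 1 and inflates the count.

Yet n(x)s(x) = N remains constant, whereas real misses would reduce it. Therefore, plot total pods and dolphins per band first. If both are flat to w, use the strip index D = (dolphins within w)/(2wL), where L is track length.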